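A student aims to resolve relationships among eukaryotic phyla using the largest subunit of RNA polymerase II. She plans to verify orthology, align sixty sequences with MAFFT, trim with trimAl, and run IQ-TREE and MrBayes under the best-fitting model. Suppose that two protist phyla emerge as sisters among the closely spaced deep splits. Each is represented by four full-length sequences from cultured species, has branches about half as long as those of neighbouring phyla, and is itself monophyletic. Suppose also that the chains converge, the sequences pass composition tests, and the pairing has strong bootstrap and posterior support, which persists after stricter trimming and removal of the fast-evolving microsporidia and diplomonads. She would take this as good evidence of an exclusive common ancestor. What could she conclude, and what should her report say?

The evidence for an exclusive ancestor would be substitutions that arose on the branch leading to these two phyla alone. With closely spaced deep splits, that branch was brief, so one protein would have recorded few such changes, and later substitutions could have erased many. The question is what else could make the two groups look alike.

Several explanations are unlikely here. Verified orthology argues against mistaken paralogues, while full-length sequences from cultures and the monophyly of each phylum argue against missing data and contamination. The composition tests reduce concern about shared amino acid bias, and stability under stricter trimming makes alignment error a poor explanation.

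The branch lengths are harder to dismiss. An ancestral residue will often survive in both slow phyla while being replaced in their faster neighbours. Those neighbours will also sometimes arrive at the same replacement independently, because many polymerase sites tolerate only a few amino acids. If the model underestimates this convergence, it draws the longer branches together and leaves the two short ones paired through retained ancestral states. Likelihood methods allow for unequal rates, but even the best-fitting standard model can miss such site-specific constraints.

Removing microsporidia and diplomonads does not settle this, because the remaining neighbours still have branches about twice as long. Strong bootstrap support shows that the signal is consistent across sites, and converged chains show that the sampling worked. Both programs can nevertheless share the same bias. Even a correct gene tree could differ from the species tree across such rapid splits.

She should report that this protein strongly supports the pairing under the models used, but that it may reflect shared slow evolution, so exclusive ancestry remains a hypothesis. I am confident that this caution is warranted, although the pairing could be real. Before claiming more, she should test it with many independent genes under a site-heterogeneous model, using the slowest-evolving available members of the neighbouring phyla.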